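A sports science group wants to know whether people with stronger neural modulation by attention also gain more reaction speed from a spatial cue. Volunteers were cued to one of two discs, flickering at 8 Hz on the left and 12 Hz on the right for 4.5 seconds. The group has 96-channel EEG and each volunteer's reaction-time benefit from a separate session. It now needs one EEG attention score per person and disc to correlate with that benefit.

**Question 1. Should the scores come from the electrodes with the largest flicker responses?**

Response size is an unsafe guide. A disc usually drives the opposite hemisphere most strongly, yet attention can change its response over the hemisphere on the disc's own side. Scores from the peak could then be mostly noise, hiding a real relationship with behaviour. Finding the peak in pooled conditions avoids circularity but still assumes that attention multiplies a fixed map. Evidence for ipsilateral effects is limited, and contralateral gain also occurs, so both sides need searching.

**Question 2. How should the group locate the effect?**

Remove the opening half second, then detrend and Fourier transform the remaining four seconds, which hold whole cycles of both tags. From the single-trial coefficients F, obtain evoked power, |mean(F)|², for every electrode and condition. Form each volunteer's attended-minus-unattended map for each disc.

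Next, run a cluster-based permutation test. Define neighbouring electrodes, including links across the midline. Calculate paired t-values, retain those with p < .05, and sum adjacent values sharing a sign. Randomly reverse the signs of volunteers' entire maps at least 1,000 times, saving the largest absolute cluster sum each time. An observed cluster is significant if its absolute sum exceeds the 95th percentile of those maxima, or the 97.5th after Bonferroni correction for two discs.

Plot both conditions beside their difference. Also confirm that the effect is narrow in frequency, since spontaneous alpha is stronger ipsilateral to the attended side and overlaps these tags.

**Question 3. How does that yield a score for the correlation?**

Repeat the search with one volunteer left out, and average that volunteer's power over the resulting cluster. Convert to amplitude by taking square roots, then calculate (attended − unattended)/(attended + unattended). Do this for everyone and correlate the scores with reaction-time benefit. Leaving each person out keeps their own noise from choosing their electrodes and inflating their score.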